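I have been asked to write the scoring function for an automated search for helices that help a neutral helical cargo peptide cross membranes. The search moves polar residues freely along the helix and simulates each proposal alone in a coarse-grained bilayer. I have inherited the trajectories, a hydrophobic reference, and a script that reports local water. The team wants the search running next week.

These water counts arise when polar residues pull solvent inward, which happens most at intermediate depth. Midplane residues instead lower the barrier by depleting tails while remaining dry, so rewarding water would steer my search away from them. I will also count tail beads within 2.0 nm laterally of the helix and 0.5 nm of the midplane, and chiefly reward the mean drop from the reference. Water will break ties. Since findings elsewhere are mixed, I must check the score against my own calculated barriers before launching.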